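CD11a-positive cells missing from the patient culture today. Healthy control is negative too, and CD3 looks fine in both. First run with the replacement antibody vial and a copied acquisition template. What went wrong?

With the healthy control negative too, this is almost certainly technical, and either change could explain it.

- The new vial may have a different fluorochrome, specificity or concentration, or be inactive. Compare its label with the old one, then retitrate or replace it.
- The template may have the wrong detector, voltage, compensation or gate. View the uncompensated data and restore your last working settings.
- The antibody may have been left out, which restaining will fix.

To separate these, stain compensation beads and healthy cells with each vial, if any old stock remains, and run them on the original settings. If the new vial works, suspect the template or an omission. If only the old one works, it's the vial. Save your patient cells until the control is bright again.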